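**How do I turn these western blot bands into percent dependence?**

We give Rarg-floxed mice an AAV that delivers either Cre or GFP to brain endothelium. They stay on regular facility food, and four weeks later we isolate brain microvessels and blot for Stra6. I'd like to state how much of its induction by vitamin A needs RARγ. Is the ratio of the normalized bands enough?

Your Cre band can contain both Stra6 induced after deletion and expression left from the animal's earlier life on vitamin A-rich food. The latter can persist for weeks, making the receptor seem less necessary than it is. A blot cannot separate them, and harvesting later may not help.

Arrange for deletion to come before induction. Start dams on a vitamin A-free diet at embryonic day 14 and keep the offspring on it, monitoring their health. Inject the vectors while Stra6 is low. Confirm in spare animals that deletion is complete, since untransduced cells will still respond. Then give both vector groups a matched diet with 14,000 IU/kg vitamin A for one week, which should recover the control band. Leave some of each group depleted.

Using normalized intensities, calculate dependence as 1 − (Cre refed − Cre depleted) / (GFP refed − GFP depleted). Remove the meninges and choroid plexus, which express Stra6 whatever the diet.

Support for this comes from limited immunostaining work, so check that depletion weakens your band and that refed controls match continuously supplemented mice. Your answer will not cover maintenance of established expression.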